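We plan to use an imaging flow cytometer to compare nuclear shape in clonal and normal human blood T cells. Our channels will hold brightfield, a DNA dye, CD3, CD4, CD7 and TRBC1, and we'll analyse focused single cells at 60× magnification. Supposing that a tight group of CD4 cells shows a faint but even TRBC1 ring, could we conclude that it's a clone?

Your conclusion would hang on low-level staining for one member of a pair, with the other member invisible. Weak labelling can be real or spurious, and a picture tells you where the label sits without proving what it has bound. Picking out the faint cells also guarantees that they look alike.

The invisible member here is TRBC2. On ordinary cytometers, TRBC1-only panels frequently yield artefactual dim groups, even in benign specimens. As the reason isn't known, I would suspect the same on your instrument until it's checked. You could end up describing polyclonal cells as your clone, and diluting any real difference in nuclear shape. Even true neoplasms with dim TRBC1 are often TRBC2-restricted, so the ring wouldn't identify the isoform either.

All you could report is a TRBC1-dim subset, indeterminate for clonality. To go further, stain both isoforms together, on a conventional cytometer if you lack channels. Exclude γδ cells, draw the gate from CD3, CD4 and CD7, and collect at least 200 events. Background T cells should fall into two clear groups. Treat the population as restricted, and use it in your shape comparison, only if its TRBC2:TRBC1 ratio is below 0.18 or above 5.7, with those limits checked on your own controls.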